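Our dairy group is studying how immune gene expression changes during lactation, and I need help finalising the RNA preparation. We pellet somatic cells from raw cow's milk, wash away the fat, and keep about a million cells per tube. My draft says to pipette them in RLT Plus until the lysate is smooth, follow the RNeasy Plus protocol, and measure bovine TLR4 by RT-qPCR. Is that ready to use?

I would change the lysis. Raw milk carries bacteria that may remain unbroken in a smooth lysate, letting their DNA bypass the gDNA eliminator and masquerade as RNA in absorbance readings. Add mixed 0.5 and 1.0 mm ceramic beads to the RLT Plus and vortex for 5 minutes. Centrifuge, then put the supernatant through the eliminator. This can spare you successive DNase treatments, which erode RNA quality. I am extrapolating from sputum, so try paired aliquots with and without beads, looking for bacterial DNA by universal-primer PCR without reverse transcription.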